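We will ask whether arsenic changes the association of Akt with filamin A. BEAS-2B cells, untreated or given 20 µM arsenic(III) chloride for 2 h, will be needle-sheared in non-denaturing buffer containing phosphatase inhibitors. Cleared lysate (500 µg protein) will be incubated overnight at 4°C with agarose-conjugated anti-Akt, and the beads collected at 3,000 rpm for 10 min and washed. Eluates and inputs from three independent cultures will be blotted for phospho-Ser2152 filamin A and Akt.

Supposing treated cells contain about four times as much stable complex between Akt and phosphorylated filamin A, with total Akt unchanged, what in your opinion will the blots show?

Let's draw the phospho-filamin band in the eluate as two contributions: protein carried down by Akt, and protein that would have come down anyway. Filamin A is large, abundant and binds actin, so some could stick to antibody or agarose, or settle with aggregates formed overnight. If arsenic increases Ser2152 phosphorylation, that background could also be brighter in treated samples.

How much would it take to hide our difference? We'll call the untreated complex one unit and the treated complex four. One unit of background in each lane gives five against two, which is still obvious. We'd need about ten units to squeeze the ratio below 1.3. With cleared lysate and washed beads, some background is plausible, but that much is unlikely, and a spin at 3,000 rpm won't pellet soluble filamin. Background that rose with treatment would push in the same direction as the real change. A matched IgG-agarose pull-down from each lysate would measure it.

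Could we lose the complex overnight? A transient interaction might fall apart, but we've supposed a stable one, and we have cold, non-denaturing buffer with phosphatase inhibitors protecting the epitope. Any modest losses should be similar in both samples, and the Akt blot will reveal unequal capture.

So we should see a clearly stronger phospho-Ser2152 filamin A band, near 280 kDa, in the treated eluates from all three cultures. Relative to recovered Akt, the increase should be roughly three- to fourfold, or somewhat less if background is appreciable. Akt, near 60 kDa, should be similar between conditions in both inputs and eluates. Input phospho-filamin may rise too, although our supposition doesn't require it. We'd read this as more phosphorylated filamin A associated with Akt, and would need a total filamin A blot to separate more filamin bound from greater phosphorylation of what was already there.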